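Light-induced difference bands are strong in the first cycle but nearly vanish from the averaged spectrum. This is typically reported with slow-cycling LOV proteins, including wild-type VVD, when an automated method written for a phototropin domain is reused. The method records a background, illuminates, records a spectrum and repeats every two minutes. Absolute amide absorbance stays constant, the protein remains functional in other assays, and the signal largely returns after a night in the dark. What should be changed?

Lengthen the dark interval, or stop averaging repeated cycles. The VVD adduct lasts for hours, so every background after the first is already lit, and averaging those empty differences dilutes the real signal.

Measure recovery at 450 nm at your working temperature and allow about five time constants between cycles. For wild-type VVD, it's usually more practical to illuminate each dark-adapted sample once, collect more scans before and after, and average across fresh samples. Load under red light and record a dark-minus-dark spectrum to check drift.

If you need rapid cycling, imidazole or a faster-recovering variant may help, but confirm that the bands are unchanged. Your existing first cycles remain usable if they were saved separately.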